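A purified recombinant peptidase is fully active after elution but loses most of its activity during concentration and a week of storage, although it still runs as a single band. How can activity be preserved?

Concentrate it less, add 10 to 20% glycerol, and flash-freeze single-use aliquots for storage at −80 °C on the day of purification. The likeliest problem is aggregation or adsorption, neither of which need change the band on an SDS gel.

Exchange promptly out of the elution buffer into something like 25 mM HEPES, pH 7.5, with 150 mM NaCl and the glycerol. Concentrate in short, cold spins, mixing between them, and stop near 1 mg/mL. Low-binding tubes and 0.01% Tween 20 reduce surface losses, but omit detergent for mass spectrometry.

The next suspect is the active site. A cysteine or thiol-sensitive peptidase may need fresh DTT at about 1 mM. A metallopeptidase may have lost its metal, so avoid chelators and try 1 to 10 micromolar zinc, if that is its cofactor, since excess inhibits.

To distinguish these, measure protein and activity before and after concentration, following a hard spin. Lost protein with unchanged specific activity means adsorption or precipitation. Lower specific activity that recovers with reductant or metal identifies the active site problem. Otherwise, check for soluble aggregates by size exclusion.

Test one freeze and thaw before committing the batch. If freezing hurts, use 50% glycerol at −20 °C. If concentration is the damaging step, elute from a small ion exchange column in minimal volume instead.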